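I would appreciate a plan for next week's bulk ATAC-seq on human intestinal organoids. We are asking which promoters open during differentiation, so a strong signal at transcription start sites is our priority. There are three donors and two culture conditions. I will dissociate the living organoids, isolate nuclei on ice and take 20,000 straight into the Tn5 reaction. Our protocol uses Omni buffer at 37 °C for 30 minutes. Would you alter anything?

Keep your 37 °C incubation. I would suggest 55 °C for a promoter project if the nuclei had been fixed in formaldehyde, because heat improves transcription start site (TSS) enrichment in crosslinked material. Yours go directly from living organoids into the reaction, so they are native, and the hotter setting would probably cost you around a quarter of your enrichment.

Resuspend each sample in 6.6 µL PBS containing 0.04% BSA. Mix in 10 µL 2× Omni buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL loaded Tn5. After the 30 minutes, purify and amplify as you normally do. There are no crosslinks to reverse.

Handle all donors and both conditions identically. When the reads arrive, calculate TSS enrichment by dividing the aggregate coverage maximum near start sites by coverage 2 kb out. Read it alongside the mitochondrial percentage and the fraction of nuclear reads within peaks pooled across samples, and then proceed to your differentiation comparison.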